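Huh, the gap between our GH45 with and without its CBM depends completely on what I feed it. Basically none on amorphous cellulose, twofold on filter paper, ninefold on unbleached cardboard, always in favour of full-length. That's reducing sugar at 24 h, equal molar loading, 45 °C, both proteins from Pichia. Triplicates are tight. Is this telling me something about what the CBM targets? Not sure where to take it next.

Probably, yes. My best bet is that the CBM binds crystalline cellulose and keeps the enzyme near cleavable sites when those are scarce. On amorphous cellulose, the core finds plenty unaided. The ninefold gap needs more explanation, though, because cardboard cellulose is unlikely to be more crystalline than filter paper.

I'd consider four contributions, in this order:

1. Cardboard has less exposed cellulose. Lignin and hemicellulose cover much of it, making attachment more valuable. If so, delignifying with acidified chlorite should move the gap towards twofold.

2. The core is being lost or inactivated. Cardboard brings lignin, sizing and other additives, and bound full-length enzyme may be better protected. Try blocking with 1 mg/mL BSA, and washing the board separately. Lignin adsorption alone fits less well, since it usually penalises the CBM version more.

3. The assay is distorting the ratios. Amorphous cellulose may have plateaued by 24 h, hiding a difference, while carbonate in recycled board can raise the pH. Check the final pH, and acid-wash and rinse the board if it has drifted.

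4. A leftover linker is widening the gap. If your truncation keeps its glycosylated linker, it may do worse on cardboard than the bare core would, possibly by sticking nonspecifically. Linkers can also be neutral or helpful, so check with a linker-free version, cut a few residues outside the catalytic fold and confirmed stable at 45 °C.

Start with filter paper and untreated, washed, BSA-blocked and delignified cardboard at equal glucan loading, sampling at 1, 4 and 24 h with substrate blanks. Repeat amorphous cellulose over 5 to 30 minutes. Use three or four enzyme doses and compare the dose needed for the same low conversion, since sugar release is rarely proportional to loading.

To test targeting directly, measure binding of both proteins to Avicel, amorphous cellulose, cardboard and isolated lignin. An hour at 4 °C limits hydrolysis, and you can assay the unbound enzyme on CMC against a control without solids. Extra binding of full-length to Avicel but not lignin would support cellulose recognition.

If that remains ambiguous, mutate the aromatic residues on the CBM's binding face. A mutant that behaves like the core ties the advantage to binding, rather than to the linker or its glycosylation.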